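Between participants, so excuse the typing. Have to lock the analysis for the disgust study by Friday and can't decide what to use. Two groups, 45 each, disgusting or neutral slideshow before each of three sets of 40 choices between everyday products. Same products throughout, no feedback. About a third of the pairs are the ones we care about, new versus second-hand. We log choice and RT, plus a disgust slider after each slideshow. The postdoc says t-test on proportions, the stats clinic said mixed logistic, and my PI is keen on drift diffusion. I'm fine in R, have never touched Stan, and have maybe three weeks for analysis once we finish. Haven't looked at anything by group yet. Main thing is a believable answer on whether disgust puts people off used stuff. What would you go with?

I'd go with the mixed logistic, with the first set as your primary test. It allows for people and products differing, and fits easily into three weeks. With repeated products and no feedback, the effect on choices can shrink across sets even when each slideshow moves the slider, so pooling could dilute it.

On the new versus second-hand trials, use lme4: glmer(chose_used ~ group * set + (1 | participant) + (1 + group | pair), family = binomial), with group coded as -0.5 and 0.5 and set a factor with the first as reference. The group coefficient is then the first-set effect. The pair slope matters because disgust may affect used towels more than used books. Prespecify that if the fit fails or is singular, you'll try bobyqa, then drop the random correlation, then the slope. Report the odds ratio, its 95% interval and predicted percentages.

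Keep the t-test on first-set participant proportions as a sensitivity check; it should broadly agree. Drift diffusion is better for asking how disgust changes the decision, but about 40 relevant trials each is thin and would need hierarchical fitting. Offer it to your PI as an exploratory follow-up.

By Friday, preregister the model, a two-sided test and exclusions, such as RTs under 300 ms. Use the slider as a manipulation check only, since adjusting for it could remove the effect you want. Fading isn't certain, and 13 or so trials per set are noisier, so list the pooled effect and group by set as secondary. Run the script on shuffled group labels now.

With 45 per group you have 80% power for roughly d = 0.6, so a null won't rule out a small effect.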